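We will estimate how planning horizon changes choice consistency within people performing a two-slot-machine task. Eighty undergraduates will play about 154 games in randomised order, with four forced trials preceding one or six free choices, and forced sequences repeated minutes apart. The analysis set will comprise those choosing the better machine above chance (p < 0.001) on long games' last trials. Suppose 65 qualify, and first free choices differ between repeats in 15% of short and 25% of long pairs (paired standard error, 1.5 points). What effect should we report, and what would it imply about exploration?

I'm comparing each person with themselves, at the first free choice after the same forced evidence. The difference in disagreement is 25 minus 15, or 10 percentage points, which is nearly seven standard errors. Randomised order should spread fatigue and memory for repeats similarly across horizons.

I wonder first whether excluding 15 people removes the noisiest choosers and distorts the result. It probably lowers overall inconsistency, but selection uses the last trial of long games, while the outcome is a within-person contrast on first choices. Someone guessing throughout would disagree about half the time at both horizons and contribute no effect. If all 15 had no effect, the mean across 80 would still be about 8 points. To erase it, they would need an average reversed effect of about 43 points, which is implausible. The exclusion defines whom the estimate describes without threatening its direction.

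Next I ask whether inconsistency must mean randomness. A fixed rule, such as always choosing the less sampled machine in long games, gives the same answer on both repeats and cannot produce disagreement by itself. However, a stronger information preference or weaker weighting of reward could move choices nearer indifference, letting existing noise flip more of them. A choice model including reward difference and information bonus would help with that mechanism, but the measured loss of repeatability holds either way.

I would report that, among the 65 qualifying participants, the longer horizon increased disagreement between repeated games by 10 percentage points, from 15% to 25%, with a 95% confidence interval of about 7 to 13. This supports random exploration, in the sense that choices are less fixed by the presented evidence when there is more opportunity to use what is learned. It does not identify the source of that variability or exclude directed exploration alongside it.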